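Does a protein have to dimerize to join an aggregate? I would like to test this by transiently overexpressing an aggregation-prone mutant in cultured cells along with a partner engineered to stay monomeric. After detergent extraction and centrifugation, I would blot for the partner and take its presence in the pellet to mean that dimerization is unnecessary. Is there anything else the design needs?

It needs to show where the partner goes when the mutant is absent. Take SOD1: the untagged F50E/G51E monomer, overexpressed for 48 hours, is about as detergent-insoluble as the aggressive aggregator A4V, whereas little wild type pellets. If that comes from losing the dimer, rather than from those particular substitutions making it sensitive to extraction, your partner could easily be affected as well.

First, transfect the very construct you intend to use on its own, with wild type and an aggregating standard in parallel. Match the cells, DNA dose, harvest time and detergent to your experiment, and compare pellet-to-supernatant ratios from three repeats. A look down the microscope is no shortcut, since fluorescent fusions of the human SOD1 monomer appear soluble and wash out of permeabilized cells. You can infer induced insolubility when the partner starts near wild type and rises with the mutant at the same total DNA.

If it starts high, turn expression down and fractionate again, as there is no guarantee that this will cure it.

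If you continue with a high baseline, collect samples with and without mutant at 24 and 48 hours. Resist subtracting one background value. Together, human SOD1 monomer and G85R each yield less insoluble protein at 24 hours than they do separately, although both pellet by 48.

Such a partner also needs independent evidence of association. One option is to give cells expressing fluorescent fusions 0.1% saponin for 30 minutes, fix them, and look for partner remaining in mutant inclusions. This agrees with pelleting only in part and isn't necessarily the better judge of recruitment. Include each fusion alone and reverse the tags. Inclusions of mouse G86R retain human monomer well with RFP but poorly with YFP, and a split like that should be treated as inconclusive.

Do the partner-alone comparison first, and if it lands well above wild type, build the association experiment into your design.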